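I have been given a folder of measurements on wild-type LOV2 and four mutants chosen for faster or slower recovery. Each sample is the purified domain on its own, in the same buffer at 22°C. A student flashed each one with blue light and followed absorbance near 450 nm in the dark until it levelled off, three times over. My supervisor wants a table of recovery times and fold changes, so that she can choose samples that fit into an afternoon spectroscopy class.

These traces arise because blue light makes the flavin form a bond with a nearby cysteine, which bleaches its absorbance near 450 nm. In darkness the bond breaks and the absorbance returns. The signal therefore follows the recovery I have been asked to measure.

I do recall a reason for caution with such mutations. When LOV2 cages an enzyme, they often increase dark activity, and the enzyme's shutoff may change far less than the domain's recovery does. The evidence is limited and varies among labs, so anyone building a fusion should check it against the parent in lit and unlit samples.

Here, though, each sample is the domain alone, and the class will use it that way. There is no enzyme to escape its cage and no product accumulating before the flash. The ordinary fit answers the question, so I will go ahead with it.

1. I will subtract the buffer blank and set time zero at the end of the flash.

2. I will fit each trace to A(t) = A∞ − ΔA·exp(−kt), where A∞ is the recovered absorbance and ΔA is the size of the bleach.

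3. I will inspect the residuals and confirm that the plateau matches the reading before the flash. For the fastest sample, I will make sure that several points fall within the first half-life.

4. I will calculate the lifetime as 1/k and the half-life as ln(2)/k, then give the mean and spread of the three repeats.

5. I will divide each mutant's k by the wild-type k to get its fold change, and label the table with the buffer and temperature.

Recovery is essentially complete after five lifetimes. I will recommend the samples for which that is long enough to follow by hand and short enough to repeat within the class.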